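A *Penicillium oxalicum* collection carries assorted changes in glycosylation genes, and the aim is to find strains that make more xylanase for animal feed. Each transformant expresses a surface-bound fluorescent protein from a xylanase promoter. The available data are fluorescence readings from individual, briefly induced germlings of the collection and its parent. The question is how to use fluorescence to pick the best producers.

Approximate output as min(S, C), where S is synthesis rate and C is processing capacity. Early on, S is below C, so clones with greater capacity look parental. Differences emerge only when S exceeds the parent's C. Therefore, induce for days, until secreted xylanase rises sharply. Mycelium cannot pass the nozzle, so release osmotically protected protoplasts and sort those exceeding identically treated parent cells. Wall removal leaves usable reporter signal in *Trichoderma*. This model is hypothetical and the species differs, so verify that fluorescence persists and that recovered clones secrete more xylanase.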